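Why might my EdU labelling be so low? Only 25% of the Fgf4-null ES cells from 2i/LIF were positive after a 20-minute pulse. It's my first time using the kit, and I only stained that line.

Roughly 50 to 70% of healthy ES cells should label. On a first run I'd check the staining, but your 25% could be real, as Fgf4 nulls can proliferate much more slowly in long-term serum-free 2i/LIF, even with MEK already inhibited.

Check the click reaction first if the positives are dim. Make the ascorbate additive fresh, discard it if brown, mix in the stated order and use within 15 minutes. Permeabilise thoroughly (0.5% Triton for 20 minutes for imaging) and avoid azide or EDTA beforehand.

Bright but scarce positives point towards the culture or pulse. Use small colonies, fed the day before, and add EdU to 10 µM in warm medium.

Repeat alongside parental cells, with a no-EdU control, a two-hour pulse and DAPI. Unlabelled cells between 2N and 4N indicate failed labelling or detection. If only the nulls stay low, compare cell counts with and without 10% FBS, and check mycoplasma, differentiation and a second clone. If serum helps, maintain them on fibronectin in 2i/LIF with it, removing it at least a day before experiments.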